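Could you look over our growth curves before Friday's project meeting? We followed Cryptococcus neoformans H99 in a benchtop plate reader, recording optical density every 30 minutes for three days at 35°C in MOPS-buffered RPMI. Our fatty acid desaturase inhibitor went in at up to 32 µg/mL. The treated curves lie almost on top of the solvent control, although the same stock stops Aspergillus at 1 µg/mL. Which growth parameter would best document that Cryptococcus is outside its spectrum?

No parameter from these curves can establish that. Unless your reader has gas control, the cells grew in about 0.04% CO2, whereas tissue holds about 5%. CO2 remodels cryptococcal membranes, and a desaturase inhibitor that does nothing in air can stop growth at the tissue level.

1. Fill two plates with the same twofold dilutions, without serum or Tween 80. Seed both from one suspension at 1,000 cells/mL in 200 µL per well.
2. Apply gas-permeable seals, since airtight optical film would defeat the comparison.
3. Run one in air and one in 5% CO2, both at 35°C for 72 hours. If you lack a gas module, use two incubators and settle for endpoints.
4. Check that the drug-free wells grew well and the pH stayed near 7, then find the lowest concentration preventing visible growth in each atmosphere.

Divide the air value by the CO2 value, and trust a repeatable ratio of four or more. Keep Cryptococcus if potency in CO2 approaches your Aspergillus figure. Evidence for this inhibitor class is thin, so on Friday, call the question open.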